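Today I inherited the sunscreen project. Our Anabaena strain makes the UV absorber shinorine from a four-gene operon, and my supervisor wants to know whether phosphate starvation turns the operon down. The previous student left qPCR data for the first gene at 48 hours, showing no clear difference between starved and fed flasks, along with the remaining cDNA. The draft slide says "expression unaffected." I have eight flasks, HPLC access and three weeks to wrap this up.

First I'm changing the slide to "no change detected in the first gene at 48 hours; the other three may differ." Being on one transcript doesn't force equal responses, since transcription can start or stop internally and RNA segments can decay at different rates. I don't know how common that is, as the evidence is sparse, but four assays will let me check here.

My inventory is a sugar-phosphate cyclase that builds the core, a methyltransferase that modifies it, and two enzymes that attach amino acids. I'll check the annotation for associated transporters or regulators. Every gene gets its own internal amplicon, run first on the leftover cDNA.

Then I'll starve four flasks and keep four fed, harvesting at ten each morning for six days and for three more after restoring phosphate. From each harvest I want RNA, shinorine per cell and alkaline phosphatase activity to confirm starvation. I should allow roughly a day for physiology to catch up with transcripts.

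Provided the primers double their product each cycle, target Cq minus mean reference Cq gives ΔCq, and fed ΔCq minus starved ΔCq gives log2 fold change. I'll draw four curves with confidence bands. A pooled curve might look flat simply because rises offset falls.

The model is ΔCq ~ gene × treatment × day, plus random effects for flask and RNA preparation. Disagreement shows up in the gene × treatment and three-way terms, so I won't infer it by comparing separate p-values. For any suspect pair, I'll subtract one Cq from the other and ask whether starvation moves that difference, which bypasses the references. Unexpected behavior earns a second amplicon.

The final slide says "operon down" only if all four agree, and "unaffected" only if all intervals exclude a meaningful change, defined beforehand. Otherwise it shows each gene and which ones follow shinorine.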